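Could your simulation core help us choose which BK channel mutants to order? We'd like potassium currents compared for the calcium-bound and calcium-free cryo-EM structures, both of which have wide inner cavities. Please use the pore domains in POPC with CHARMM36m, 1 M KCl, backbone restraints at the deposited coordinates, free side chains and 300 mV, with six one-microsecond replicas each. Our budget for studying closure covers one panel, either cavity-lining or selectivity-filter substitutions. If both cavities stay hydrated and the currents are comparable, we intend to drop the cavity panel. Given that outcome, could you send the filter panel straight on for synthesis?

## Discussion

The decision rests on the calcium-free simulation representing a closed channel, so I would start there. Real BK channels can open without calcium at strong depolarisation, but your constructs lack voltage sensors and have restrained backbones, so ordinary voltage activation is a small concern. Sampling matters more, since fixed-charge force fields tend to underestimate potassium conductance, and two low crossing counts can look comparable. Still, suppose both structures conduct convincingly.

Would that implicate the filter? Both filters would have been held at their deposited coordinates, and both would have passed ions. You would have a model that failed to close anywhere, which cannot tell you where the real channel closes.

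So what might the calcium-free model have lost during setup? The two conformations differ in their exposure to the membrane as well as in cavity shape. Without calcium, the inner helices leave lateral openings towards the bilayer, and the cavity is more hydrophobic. Water in such a cavity can be only marginally stable, so drying may need the helices to move slightly together and turn hydrophobic residues inward. Restraining the backbone quietly assumes that no such movement matters. It could keep a closed pore wet and conducting like the open one, when release would let it compact, dewet and lose most of its current. Free side chains cannot move the helices, and extra replicas or lower voltage would leave the same constraint in place.

I would therefore not send the filter panel on that result. After restrained equilibration, we should remove all protein restraints from both structures and run without voltage until cavity water counts and distances between opposite helices plateau, in practice at least 200 ns. Then we measure currents unrestrained, checking that the tetramers stay intact and watching for lipid entry, which could dry either cavity.

If only the calcium-free pore loses much of its water and current, even without emptying completely, order the cavity panel.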